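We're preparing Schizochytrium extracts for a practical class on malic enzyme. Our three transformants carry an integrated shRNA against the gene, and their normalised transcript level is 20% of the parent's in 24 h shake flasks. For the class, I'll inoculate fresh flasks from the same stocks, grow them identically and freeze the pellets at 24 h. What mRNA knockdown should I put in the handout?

Most people would simply quote the measured value, and here that is correct. It becomes too optimistic when an early reading stands in for a culture several days old, because Schizochytrium silencing wanes, possibly for lack of an RNA-dependent RNA polymerase. A 96 h harvest would warrant a tentative cut of around 20 points. Your pellets will be collected at 24 h, the very age you tested, so no adjustment is needed. Calculate 1 − 0.20 = 0.80, write "about 80%", and grow the parent alongside as the class control.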